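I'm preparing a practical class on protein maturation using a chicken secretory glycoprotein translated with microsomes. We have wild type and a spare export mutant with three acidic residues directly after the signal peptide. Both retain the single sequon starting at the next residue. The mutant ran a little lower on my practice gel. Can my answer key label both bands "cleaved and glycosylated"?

Hold off on that label. Those acidic residues can block glycan addition despite normal cleavage and an intact sequon, lowering the band by 2–3 kDa. Wild type can gain its glycan even though its export receptor binds the adjoining residues co-translationally. Make glutamine replacements of the acceptor in both constructs, compare protease-protected products on a long gel, and add Endo H lanes. Write "cleaved, unglycosylated" if the mutant matches both replacements and digestion lowers only wild type. Do check, as evidence is slim and outcomes vary among acidic mutants and laboratories.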